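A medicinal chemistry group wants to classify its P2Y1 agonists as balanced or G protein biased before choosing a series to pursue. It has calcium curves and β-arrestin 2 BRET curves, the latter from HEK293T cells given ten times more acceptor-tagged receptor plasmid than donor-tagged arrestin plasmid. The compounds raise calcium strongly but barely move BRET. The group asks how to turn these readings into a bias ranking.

Any ranking inherits the arrestin amplitude, so derive that first. If a fraction b of recruitable arrestin is bound at rest and a fraction a with agonist, then ΔBRET = C(a − b), where C is a scale factor. Since a cannot exceed one, ΔBRET cannot exceed C(1 − b). P2Y1 is constitutively active, so excess receptor drives b toward one. Even a balanced agonist then looks G protein biased.

Reduce b before calculating bias. Hold arrestin DNA low and constant, and dilute receptor DNA across three orders of magnitude, well past 1:1, topping up with empty vector. At each level, read acceptor/donor emission after 15 minutes with vehicle, 10 µM ADP or 1–10 µM MRS2500, and subtract the vehicle ratio. A fall with this inverse agonist, alongside a high baseline and little ADP response, shows that b is too large.

Remeasure the compounds and ADP where the ADP rise is largest and reproducible, then rank them. The best dose has to be established with your own constructs.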